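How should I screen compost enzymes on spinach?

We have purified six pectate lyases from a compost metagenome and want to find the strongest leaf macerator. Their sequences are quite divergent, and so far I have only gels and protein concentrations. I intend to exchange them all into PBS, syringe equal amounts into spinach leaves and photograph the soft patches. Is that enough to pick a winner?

Using one buffer is customary, but it favors whichever lyases like its pH and can make an excellent macerator look inert. Phosphate also precipitates the calcium they need. First follow polygalacturonate cleavage at 235 nm from pH 3.8 to 10. Dialyze each enzyme into phosphate-free buffer at its peak, equalize protein and calcium, and infiltrate it next to its own final dialysate, because buffer alone can injure spinach. Report each rank with its pH. The leaf evidence is thin, so run a shared buffer too and see whether your winner changes.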